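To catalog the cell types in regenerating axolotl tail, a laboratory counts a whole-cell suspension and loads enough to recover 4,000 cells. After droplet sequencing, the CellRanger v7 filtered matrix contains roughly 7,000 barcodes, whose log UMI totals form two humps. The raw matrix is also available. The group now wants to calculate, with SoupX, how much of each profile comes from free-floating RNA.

Calls exceed loading by 3,000, so the lower hump may be empty droplets. For markers a cluster does not express, counts ≈ contamination × total UMIs × ambient share. Thus contamination ≈ counts / (total UMIs × ambient share). Empty droplets give nearly one, probably explaining why they can inflate estimates severalfold.

Before SoupX, therefore, rerun with `--force-cells=4800`, 20% above expectation, raising it if the lower hump disappears. Remove the remainder at this library's trough, sparing populations with distinctive markers. Evidence is sparse, so verify that nearby caps give matching estimates.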